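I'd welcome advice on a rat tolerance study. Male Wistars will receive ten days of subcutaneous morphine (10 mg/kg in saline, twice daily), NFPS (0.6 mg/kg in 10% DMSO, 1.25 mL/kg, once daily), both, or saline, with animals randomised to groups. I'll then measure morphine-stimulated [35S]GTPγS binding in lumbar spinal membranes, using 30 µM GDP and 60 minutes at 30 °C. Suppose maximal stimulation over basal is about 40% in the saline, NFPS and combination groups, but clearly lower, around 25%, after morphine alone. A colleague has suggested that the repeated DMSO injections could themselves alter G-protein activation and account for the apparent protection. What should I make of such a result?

Let's first check that the assay suits our tissue. Agonist-stimulated GTPγS binding was worked out in receptor-rich membranes, and it needs enough Gi/o-coupled receptor to show above basal binding, with GDP holding that basal down. Lumbar cord has abundant mu receptors in the dorsal horn, and 30 µM GDP for an hour at 30 °C is conventional. Morphine is a partial agonist here, so 40% stimulation is reasonable, and reduced coupling should show as a lower maximum. A fall to 25% means losing nearly two fifths of the response.

Now we can size up the DMSO. Your colleague is right that it accompanies NFPS and is absent from the morphine-only group. But 10% of 1.25 mL/kg is 0.125 mL/kg, roughly 140 mg/kg daily, or about 40 µL in a 300 g rat. Spread through body water, that gives a rough peak of 0.02%, well below the levels around 1% that membrane assays commonly tolerate. Membrane preparation then washes away what remains, so a direct effect in the tube is implausible.

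Could it have a lasting effect in the animal? The NFPS-only group receives the same DMSO and matches saline, which argues against a general boost in G-protein activation. We would need this small dose to do nothing alone yet specifically abolish the adaptation to morphine. A morphine-plus-vehicle group would formally exclude that, but it is unlikely. NFPS, a potent and long-acting GlyT1 inhibitor that alters spinal glycine signalling, is a much more credible cause.

We should read the result as NFPS preventing the loss of spinal mu-receptor G-protein activation caused by repeated morphine, with no evident effect of its own. DMSO is not a persuasive explanation, although matching the vehicle across groups is easy if dosing has not begun. Extending the claim to prevention of analgesic tolerance would take a behavioural measure such as tail-flick latency.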